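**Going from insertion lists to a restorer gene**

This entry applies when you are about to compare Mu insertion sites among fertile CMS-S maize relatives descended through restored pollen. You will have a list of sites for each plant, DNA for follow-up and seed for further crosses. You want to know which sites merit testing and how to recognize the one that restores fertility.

**Start with the filter.** Keep sites carried by most relatives. Three of four works, but no best allowance is established for bigger panels. Requiring every plant can remove the causal insertion, which sometimes goes undetected in one. Try perfect matches first, then near misses.

**If a fertile plant is negative,** repeat the genotyping by PCR with controls. A detection miss or mix-up is possible. So is a new restorer elsewhere, though this explanation has little direct evidence.

**If it stays negative,** cross it to a CMS-S carrier, provided your restorer is seed-lethal when homozygous. Normal kernels point to another restorer, so keep the candidate. About half defective kernels means the same locus, so examine linked genes or look for another lesion. Without a seed phenotype, skip this cross.

**If linked sites remain,** pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer. Score several plants per recombinant class for roughly half starch-filled pollen.

**To finish,** require independent alleles that restore fertility and fail to complement any seed phenotype. Do not drop a site over one absence.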